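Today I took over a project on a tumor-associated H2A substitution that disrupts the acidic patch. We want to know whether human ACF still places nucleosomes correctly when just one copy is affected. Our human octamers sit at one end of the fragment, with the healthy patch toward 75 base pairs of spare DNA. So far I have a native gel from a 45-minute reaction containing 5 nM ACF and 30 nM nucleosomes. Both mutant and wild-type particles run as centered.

The two lanes could match simply because the gel caught the mutant in transit. ISWI drives an octamer toward its working patch, so I expect this one to carry on past the middle and its band to drop again. Since ACF binds in pairs, at most 5/(2 × 30), or one twelfth, of my particles can have a pair at once. The shrinking DNA ahead should slow them further. Leaving the middle could take a night or several days, so adding a two-hour lane would settle nothing.

What I need most is more time and a second reaction in which enzyme outnumbers nucleosomes. I will withdraw aliquots at 0, 1, 4, 16 and 60 minutes, followed by 4, 17, 48 and 90 hours. Beside that I will run 100 nM ACF, catching 15 and 30 seconds too, for an early look at where things are heading. The expectation of days comes from qualitative work on fly ACF. Human enzyme may be faster, but I want my own pilot to show that before I trim anything.

Symmetric wild-type particles will show what lasting centering looks like. A tube lacking ATP must sit out just as long, so that I can recognize unaided sliding or decay. For every lane, I will calculate the shares of centered, end-positioned and free DNA signal. I should not dismiss ATP-dependent hexasomes or free DNA, because running off an end seems to loosen the particle.

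I will believe an endpoint once widely spaced late lanes, say 17 and 90 hours, match each other and the 100 nM result. If the doses disagree, my first suspicion will be that the slower one has not finished. If it stalls, separate aliquots get new ATP or new enzyme. If it keeps shifting, I can claim only a direction. Last, I will use histone-DNA cross-linking to locate the octamers, since either end gives the same mobility.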